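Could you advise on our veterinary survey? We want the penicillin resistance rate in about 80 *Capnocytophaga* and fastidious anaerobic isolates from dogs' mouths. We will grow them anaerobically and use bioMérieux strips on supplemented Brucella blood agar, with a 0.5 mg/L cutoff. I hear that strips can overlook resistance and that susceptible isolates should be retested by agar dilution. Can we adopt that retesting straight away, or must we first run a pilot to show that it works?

You can adopt it straight away. Agar dilution is the accepted reference and is workable for a survey of this size. It is relying on strips alone that would need a prior check.

Across mixed rare, fastidious anaerobes and *Capnocytophaga*, strips miss roughly half of the penicillin resistance seen by agar dilution. Expect a gap in your *Capnocytophaga*, but do not assume that fraction for a canine collection, since it varies by genus and may vary between laboratories.

Take all the isolates your strips call susceptible, because any overlooked resistance lies among them. Pour Brucella agar containing 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K, with twofold penicillin steps on either side of your cutoff. Apply about 100,000 colony-forming units per spot, with reference strains alongside. Incubate anaerobically at 35 °C for 48 hours, or up to 96 if the drug-free controls grow poorly, and keep the same cutoff.

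Mark any interim strip figure as a probable underestimate, and publish the retested rate with its method stated.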